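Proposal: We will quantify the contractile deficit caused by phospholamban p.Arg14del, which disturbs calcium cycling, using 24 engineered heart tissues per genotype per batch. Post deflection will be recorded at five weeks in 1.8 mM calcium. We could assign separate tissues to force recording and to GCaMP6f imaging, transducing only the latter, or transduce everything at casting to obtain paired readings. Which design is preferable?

Review: Pairing is attractive, but it means that every force value comes from cells containing a tool that binds their own messenger. Such tools can join in the process being observed. When calcium is released by a flash inside a small cell, a pipette supplying the light-sensitive calcium cage can slow its spread and make it look lopsided, probably because fresh cage mops it up.

Your continuously supplied binder would be GCaMP6f, and this comparison also becomes lopsided. In this model, mutants gain force, probably through relief of calcium-driven stress, whereas controls lose a little. More than half the deficit could disappear, making the mutation seem mild.

Please use separate tissues, since sustained sensor expression is itself a partial therapy. Give each genotype untransduced, empty-vector and sensor arms of eight, with equal vector doses, and quote the deficit from the first. Then divide the mutant-to-control force ratio with sensor by that with empty vector. A value above one indicates masking. Pool arms only if its confidence interval excludes meaningful distortion.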